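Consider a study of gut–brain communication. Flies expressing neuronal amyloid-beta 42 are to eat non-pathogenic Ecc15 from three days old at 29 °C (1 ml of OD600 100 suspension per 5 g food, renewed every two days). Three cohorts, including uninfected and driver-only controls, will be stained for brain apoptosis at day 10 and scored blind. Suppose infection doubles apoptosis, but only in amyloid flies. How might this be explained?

Oral Ecc15 infection was established in otherwise healthy flies, and it stays local because the peritrophic matrix, epithelium and immune response contain it. Your flies should retain those defences, since amyloid is expressed in neurons and they are still young at day 10, even allowing for faster ageing at 29 °C.

Repeated heavy dosing could make the gut somewhat leaky, so I did consider direct brain infection. To explain a doubling, however, this poorly invasive bacterium would have to escape the gut, survive phagocytes and antimicrobial peptides, and cross the glial blood–brain barrier in appreciable numbers. That is unlikely, and plating haemolymph and washed, dissected brains would readily check it. Escaping peptidoglycan is more plausible, but that is itself a gut-derived signal.

The likeliest explanation is that intestinal infection remotely aggravates injury in neurons already stressed by amyloid. Gut damage activates systemic immune signalling and oxidative stress, plausibly recruiting haemocytes to the brain and driving Eiger (fly TNF) and JNK signalling. Healthy neurons tolerate this, whereas amyloid-burdened ones cross the threshold for apoptosis. Your result would support that interaction without identifying the messenger, so I would next test whether depleting haemocytes or reducing Eiger or neuronal JNK signalling removes the extra death.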